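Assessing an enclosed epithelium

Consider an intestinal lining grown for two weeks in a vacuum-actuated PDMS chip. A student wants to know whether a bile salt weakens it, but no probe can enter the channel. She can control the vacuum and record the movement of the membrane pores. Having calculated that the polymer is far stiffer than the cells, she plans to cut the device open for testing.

Her calculation predicts how far the chip stretches. Recovery time, however, is roughly total damping divided by total stiffness, and mature tissue can raise it from around 0.7 s to a second.

She should film sudden venting before and after exposure, convert pore spacing to strain and fit the gradual decay to ε_rest + A·exp(−t/τ_c). Repeating this after trypsinization, with the pneumatics untouched, gives the cell-free retardation time. A fall toward that value suggests lost integrity. Because findings are mixed, she should first verify that healthy and stripped chips differ reproducibly.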